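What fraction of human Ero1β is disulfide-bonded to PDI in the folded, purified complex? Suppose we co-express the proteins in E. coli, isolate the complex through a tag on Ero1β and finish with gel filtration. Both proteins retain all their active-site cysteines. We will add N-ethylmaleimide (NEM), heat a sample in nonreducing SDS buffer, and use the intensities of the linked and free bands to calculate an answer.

PDI here still carries Cys400, the resolving cysteine that releases partners from its a′ site. With it, roughly 15% of this 1:1 complex runs linked. With alanine in its place, roughly 90% does.

Let f be the bonded fraction before treatment, and s the share of those bonds surviving preparation. Provided blocking prevents new links from forming, the gel fraction is

g = f × s.

Since s cannot exceed one,

g ≤ f ≤ 1.

Reading g as f silently sets s to one. Yet a small g can come from plentiful bonds lost during unfolding, the likelier account, or from a bond present only briefly. The inequality covers both.

The partner ratio cannot supply f, because it counts bonded and unbonded partners alike. The mutant gives g′ = f′ × s′, and the substitution could alter either factor, so it cannot supply f either.

We therefore obtain the ratio from a reduced lane, and g and g′ as linked Ero1β over total Ero1β in matched NEM-treated, nonreducing lanes. We will report "at least g is bonded," with the ratio and g′ listed separately.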